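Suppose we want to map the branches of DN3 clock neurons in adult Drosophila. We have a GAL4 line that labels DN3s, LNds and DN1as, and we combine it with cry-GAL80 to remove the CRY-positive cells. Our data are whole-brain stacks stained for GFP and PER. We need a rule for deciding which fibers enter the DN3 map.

A cell makes GFP when its GAL4 activity escapes repression. Expressing cry does not ensure that it makes enough transgenic GAL80, and a whole group can share that shortfall. Therefore:

Visible fibers = target fibers + fibers of all unsilenced neighbors.

The last term must be observed. Retain LNds and DN1as as candidates until their PER-stained somata prove GFP-negative. Subtract the survivors' known arbors, and the remainder is provisionally DN3. Shared paths cannot be subtracted, so leave them unassigned. Because the remainder is an inference, confirm it, particularly its endings, with independent, cleaner drivers.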